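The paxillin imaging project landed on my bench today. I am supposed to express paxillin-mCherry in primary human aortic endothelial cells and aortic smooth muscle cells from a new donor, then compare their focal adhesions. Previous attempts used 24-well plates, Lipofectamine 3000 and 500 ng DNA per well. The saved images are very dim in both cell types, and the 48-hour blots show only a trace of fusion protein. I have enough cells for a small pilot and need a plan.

The standard fix would be more plasmid for longer, but that risks killing the endothelium and ignores the cells' likely reaction to foreign DNA. If cGAS–STING signaling through TBK1/IKKε is repressing my construct, I should interrupt it.

I'll seed 40,000 endothelial cells per well and drop to 100 ng DNA, or 2.5 µg per million, with 0.2 µL P3000 and 0.75 µL lipid. Next day, MRT67307 goes into their usual medium at 5 µM, immediately followed by the complexes. The easy mistake is refeeding with plain medium after the 4-hour rinse, so I'll **prepare a second tube containing 5 µM inhibitor**. It stays until hour 24, leaving a drug-free day before fixation. I'm hoping for about four- to fivefold more protein.

My smooth muscle wells get 15,000 cells/cm², 100–200 ng DNA and overnight complexes, with the same inhibitor and washout.

Because the donor is new, I'll span 0–5 µM at my starting DNA dose and twice that. Empty-vector wells get matching treatment. A stronger blot won't tell me how many cells express or survive, so I'll count both and check that paxillin reaches adhesions.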